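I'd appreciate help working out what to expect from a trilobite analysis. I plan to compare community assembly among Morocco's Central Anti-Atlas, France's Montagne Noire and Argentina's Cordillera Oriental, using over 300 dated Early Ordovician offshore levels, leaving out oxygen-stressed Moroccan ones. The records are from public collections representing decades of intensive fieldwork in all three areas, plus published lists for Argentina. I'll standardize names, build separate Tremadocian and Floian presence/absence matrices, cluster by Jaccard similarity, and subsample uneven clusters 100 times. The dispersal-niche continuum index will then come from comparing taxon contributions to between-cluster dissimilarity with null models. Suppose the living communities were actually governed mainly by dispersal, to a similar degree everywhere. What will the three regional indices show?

The index responds to the shape of the ranked profile of taxon contributions to between-cluster dissimilarity. It compares that profile with a dispersal null preserving each taxon's number of occurrences and a niche null preserving each level's richness. Negative values indicate a closer fit to the dispersal null. If dispersal were unimportant and environmental sorting controlled assemblages, the expected shift would be towards zero or positive values.

Preservation and collecting could imitate or obscure this signal by changing richness and apparent rarity. Reversing a region's sign would require a substantial distortion, however. The comparison uses one readily preserved group in offshore settings, excludes oxygen-stressed levels and draws on intensive collecting in all three areas. Standardizing names also limits artificial differences introduced by the Argentine lists. Residual bias is more likely to affect magnitude than direction.

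Pooling levels within a stage, then defining clusters from the same occurrences, could turn faunal succession into apparent community structure. This sharpens the contributions of cluster-specific taxa, but leaves the contrast between widespread and rare taxa, which the dispersal null retains and the niche null erases. Separating the stages limits the problem, so a reversal is unlikely, although a negative value alone would not prove dispersal control.

Finally, the index is built from standardized effect sizes, so its magnitude depends partly on matrix size. Subsampling balances clusters without necessarily equalizing regions, making modest regional differences uninformative.

Under the stated assumption, all three regions should show negative indices of broadly comparable magnitude in both the Tremadocian and the Floian. Exact equality is not expected, and any ranking of regions should be checked at matched sample sizes.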